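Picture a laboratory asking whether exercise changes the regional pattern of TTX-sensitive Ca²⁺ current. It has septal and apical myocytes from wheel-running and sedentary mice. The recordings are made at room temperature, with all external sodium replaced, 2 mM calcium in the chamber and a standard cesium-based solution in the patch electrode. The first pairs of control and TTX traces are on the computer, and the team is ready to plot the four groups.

What catches a channel physiologist's eye is cesium inside the cell with no sodium outside. We think of Cs⁺ as a K⁺ channel blocker, but it also slips through Na⁺ channels. Its permeability is low, yet it vastly outnumbers the calcium on the other side. TTX shuts off traffic in both directions, so control minus TTX equals inward Ca²⁺ current plus outward Cs⁺ current. The calcium current looks too small, reversal moves negative, and in mouse apex the inward signal can disappear altogether. An apparent effect of exercise could be a change in either flow.

The decisive step, then, is to start again with an internal cation that cannot get through. Use 150 mM N-methyl-D-glucamine, or NMDG, with 4 mM Mg-ATP and 5 mM EGTA. Bring it to pH 7.3 with HCl, expecting to need nearly equimolar acid. If you overshoot, come back with Tris base. Let no cesium, potassium or sodium in through any reagent. Measure the osmolality and set it a little under that of the bath.

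For the bath, take 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, adjusted to pH 7.4 with HCl. All four groups get the same solutions.

Hold at −100 mV and test every 5 mV from −90 to −25 mV, staying largely clear of L-type current. Repeat in at least 10 µM TTX, subtract, normalize to capacitance and compare the full curves.

Look at cells individually before you average. Outward current or a negative reversal suggests leftover permeant ions or drift, so dialyze longer and check stability. The inward current should vanish when you hold at −50 mV, yet withstand 100 µM nickel and 1 µM verapamil.

This approach rests on few cells, so run those checks in your own animals. And remember that unequal currents alone do not prove that the regions have different channel types.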